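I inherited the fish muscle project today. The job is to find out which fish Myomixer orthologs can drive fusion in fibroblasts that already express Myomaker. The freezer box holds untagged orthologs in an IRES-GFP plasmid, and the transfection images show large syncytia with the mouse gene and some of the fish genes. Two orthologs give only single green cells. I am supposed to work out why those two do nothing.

The natural first move would be to add FLAG in the existing plasmids and blot. But I don't yet know that these proteins are inactive. A downstream IRES-GFP can hide a weak fusogen even in green cells, and a tag could compound that. I'll first express each ORF untagged and alone, beside its reporter version, empty vector and the mouse control, with GFP in separate wells. Then I'll stain nuclei and actin at matched times. Evidence for this effect is thin, so that pairing is my check. The plain constructs decide the calls.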